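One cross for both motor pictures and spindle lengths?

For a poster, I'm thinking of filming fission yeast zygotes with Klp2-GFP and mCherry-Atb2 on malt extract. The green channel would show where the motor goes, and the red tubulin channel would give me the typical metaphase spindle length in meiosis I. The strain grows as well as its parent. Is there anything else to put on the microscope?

Best answer: Yes, bring zygotes with mCherry-Atb2 and untagged Klp2. In fission yeast, Klp2-GFP lengthens the meiosis I metaphase spindle, and alters mitosis too, despite normal growth. Your typical length would come out high. Measuring in red doesn't help, because the spindle itself is longer.

Record roughly 20 zygotes of each kind on the same medium at 25°C, with one stack per minute for three to four hours. Plot length over time and mark the initial rise, the metaphase plateau and the anaphase rise. Then compare the strains' lengths and durations within each segment. That tells you which stages your pictures represent fairly.

Also look for collapse and protruding microtubules, including in neighbouring mitotic cells. Score nearer 100 per strain if infrequent defects matter. Should both strains look strange, examine the medium and marker, and ask whether the feature is normal for meiosis.

Another tag is worth trying afterwards, though it would have to earn your trust through the same comparison. For the poster, quote the untagged length and caption the pictures as Klp2-GFP.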